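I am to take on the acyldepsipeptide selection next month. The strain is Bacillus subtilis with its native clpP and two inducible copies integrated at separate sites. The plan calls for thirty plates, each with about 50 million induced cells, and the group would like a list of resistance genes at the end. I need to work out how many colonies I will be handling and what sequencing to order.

I should expect about fifty colonies per plate. Multiplying per-copy frequencies would predict none, but engineered B. subtilis with two extra copies still gives roughly one resistant cell per million, with just one copy mutated. The drug induces the native gene, so I must judge dosage from ClpP levels during exposure. Native-copy mutants will be the most resistant, and intermediate ones may simply have a mutated added copy. I'll order primers for all three genes and their promoters, and sequence isolates from every resistance class before proposing any other target.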